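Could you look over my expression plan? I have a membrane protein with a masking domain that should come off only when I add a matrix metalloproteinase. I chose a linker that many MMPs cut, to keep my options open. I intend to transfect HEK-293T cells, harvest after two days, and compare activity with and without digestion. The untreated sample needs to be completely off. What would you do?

Most people assume HEK-293T is protease-poor and add marimastat for safety, but these cells express MMP-2, -11, -15, -16 and -17. They can activate constructs like yours almost completely, and the inhibitor leaves some activity behind.

Use a sequence-confirmed knockout of all five genes for both production and readout. Include a length-matched 3C linker as your intact-mask baseline. With expression-normalized signals, (undigested − mock)/(unmasked − mock) should agree between linkers, and digestion should restore roughly full activity. Evidence is sparse and varies between labs, so run that check on your own protein.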